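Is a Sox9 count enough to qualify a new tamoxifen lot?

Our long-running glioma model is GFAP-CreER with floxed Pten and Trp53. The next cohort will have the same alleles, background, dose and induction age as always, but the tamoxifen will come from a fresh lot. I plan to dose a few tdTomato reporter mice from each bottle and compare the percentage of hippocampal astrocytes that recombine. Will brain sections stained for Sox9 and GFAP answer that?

Best answer: Pick out the astrocytes by their glial markers first, then score what proportion are tdTomato-positive. That directly answers your question. Match the section levels and imaging settings between lots, calculate one percentage per mouse, and compare the groups.

A wider survey becomes necessary when someone wants to delete a new combination of tumor suppressors. One GFAP-CreER line also recombines in occasional endothelial cells of the skin, and adding Ptpn12 deletion to Pten and Trp53 gives angiosarcoma in nearly all of those mice. Pten/Trp53 deletion alone gives gliomas without vascular skin tumors, although other subcutaneous tumors do occur. Anyone changing the gene combination should therefore stain reporter tissue, skin included, for CD31 and search the vessels.

You are keeping the same genes in an established model, and all you need is the astrocyte fraction. That number is the same whether or not a few skin vessels carry label. Run your Sox9 and GFAP counts, and adopt the new lot if it falls within your usual range.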